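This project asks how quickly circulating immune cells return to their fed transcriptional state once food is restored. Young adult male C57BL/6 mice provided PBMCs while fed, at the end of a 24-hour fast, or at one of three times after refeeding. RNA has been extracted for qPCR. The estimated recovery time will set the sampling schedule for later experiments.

Recovery can only be timed from a confirmed fasting response. We will define that response as SREBP-1 pathway repression, requiring Srebf1, Insig1 and Scd1 to have reference-normalized fasted-to-fed ratios below one. We will then estimate when each returns to its fed level.

We will not require induction of the PPARα targets used in humans. In mouse PBMCs at 24 hours, Plin2 declines while Cpt1a and Slc25a20 do not clearly increase, leaving no peak to follow. Because findings vary among laboratories, we will verify the three decreases before assaying the refed samples.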